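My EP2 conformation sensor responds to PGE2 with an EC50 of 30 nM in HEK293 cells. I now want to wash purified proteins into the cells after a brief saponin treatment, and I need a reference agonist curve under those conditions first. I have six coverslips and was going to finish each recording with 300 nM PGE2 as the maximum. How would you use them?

I would go well beyond 300 nM. Permeabilization often weakens prostanoid receptor binding, even with a direct sensor and matched buffers. Expect an EC50 five to ten times higher after saponin, around 150 to 300 nM, and allow 10 to 30 times if you later use membranes. Your intended maximum could be only half to two thirds of the real one.

Permeabilize one coverslip and apply 300 nM followed by 30 µM. With f as the first response divided by the second, estimate EC50 = 300 nM × (1 − f)/f, assuming a Hill slope of one.

Permeabilize three more and apply eight half-log doses from 10 nM to 30 µM, adjusting for that estimate and for solubility. Check the raw baselines and amplitudes, and normalize only once the response stops rising.

Leave the last two intact and give them the same series. This loss has limited support and does not appear in every lab, so those two are your check on it. Use the measured saponin value as the reference for your protein additions.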